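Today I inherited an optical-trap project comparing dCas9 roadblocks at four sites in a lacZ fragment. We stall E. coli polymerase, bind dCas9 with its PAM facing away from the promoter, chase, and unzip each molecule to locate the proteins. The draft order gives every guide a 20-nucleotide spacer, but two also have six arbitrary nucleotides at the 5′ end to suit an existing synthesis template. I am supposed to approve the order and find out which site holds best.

Those six arbitrary nucleotides have nothing to pair with, and they hang from the end that polymerase reaches first. As it rezips the bubble from the PAM-distal side, the guide comes off 5′ end first. A loose tail probably helps that peeling begin, so these two sites could look weak just because of their guides. Extra dCas9 would fill the sites without preventing eviction.

I will change the order so that all four guides begin at the spacer. I will keep one tailed version as a side comparison, because the evidence for the penalty is limited and I don't know its size for this tail.

A pilot will set the numbers. Separating 40% from 60% read-through needs about 100 collisions per guide, spread over several chambers. Chase time and GreB stay fixed. I will also measure starting occupancy and spontaneous protein loss, so that empty sites are not counted as passage.

If we later want an extension that strengthens the block, it should be a short inverted repeat that pairs with the displaced DNA strand, bridging the bubble.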